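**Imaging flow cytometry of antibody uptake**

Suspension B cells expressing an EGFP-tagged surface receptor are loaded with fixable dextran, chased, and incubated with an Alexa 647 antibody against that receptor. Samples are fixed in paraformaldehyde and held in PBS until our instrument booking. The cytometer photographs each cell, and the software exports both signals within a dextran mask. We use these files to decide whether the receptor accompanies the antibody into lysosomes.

Ordinarily, antibody-only spots are scored as receptor-free, but lysosomal EGFP may remain hidden even in fixed cells suspended in PBS.

1. Split each fixed sample, because evidence for this effect is sparse and needs checking locally.
2. Incubate half for 20 minutes at room temperature with 0.25 mg/mL saponin in neutral PBS. This opens membranes, although trapped acid is only the suspected cause.
3. Run both halves in neutral buffer with matching settings and masks. Increased background-subtracted EGFP reveals concealed delivery.
4. Follow persistent negatives with noncompeting receptor staining and lysosomal protease inhibitors, since digestion also erases fluorescence.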